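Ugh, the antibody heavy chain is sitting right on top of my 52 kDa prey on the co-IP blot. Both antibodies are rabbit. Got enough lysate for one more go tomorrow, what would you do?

I'd keep the IP the same and switch to a secondary that recognises only native rabbit IgG, such as TrueBlot or VeriBlot. It sees your blotting primary but largely ignores the denatured heavy chain. Reduce and boil thoroughly, with fresh 50 to 100 mM DTT for 5 to 10 minutes, since incompletely denatured IgG still shows up.

If you can't borrow one by tomorrow, light-chain-specific anti-rabbit HRP is also good, as it moves the antibody signal to about 25 kDa. Protein A-HRP is another option, though it can leave some background. You can try any of these today by stripping your existing blot, checking first that the old signal has gone.

With only your usual secondary, elute in sample buffer without reducing agent at 70°C for 10 minutes. Most IgG then stays at about 150 kDa. This works provided your prey isn't disulphide-linked and your primary recognises it unreduced, so check the input lane. I wouldn't try crosslinking the antibody to beads for the first time on your last lysate.

Run input, a control IgG IP and an antibody-plus-beads lane without lysate, which tells you whether any remaining band is heavy chain. Load only half the eluate and freeze the rest, so you get a second blot from the same IP.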